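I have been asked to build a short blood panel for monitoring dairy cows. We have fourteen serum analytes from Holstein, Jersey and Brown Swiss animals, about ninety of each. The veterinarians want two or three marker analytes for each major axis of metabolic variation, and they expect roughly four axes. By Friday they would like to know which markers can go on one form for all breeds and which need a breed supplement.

A marker belongs on the general form only if its axis is shared, so I must settle that first. I could match three separate PCAs at a congruence of .95, but each would carry its own noise and its own blend of axes. An identical axis could easily score .89, and I would order needless supplements. I will impose equal loadings and see what that costs.

I start by standardizing within breed. With Q = 4 components, my model for breed i is Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, where C has Q−s common loading columns and Bᵢ has s breed-specific ones. Scores are uncorrelated with unit variance within breed.

Pooled PCA gives me a starting C, and each breed's residuals give a starting Bᵢ. For its nᵢ cows, I take the singular value decomposition Xᵢ[C, Bᵢ] = UDVᵀ and set Fᵢ = √nᵢ·UVᵀ. I regress all stacked data on the common scores to renew C, regress each breed's data on its specific scores to renew Bᵢ, and cycle until convergence.

For s = 0 through 4, I record R(s) = 1 − residual sum of squares/total sum of squares. I want the s with the largest [R(s)−R(s−1)]/[R(s+1)−R(s)], beyond which freeing axes buys little. That ratio cannot choose 0 or 4, so I need the plot too. I will also try other starts, neighboring splits and Q = 5.

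Then I rotate C and each Bᵢ separately. Analytes loading strongly and cleanly on C become candidates for the general form, and those on Bᵢ become candidates for supplements.

My recommendation will be provisional. Similar specific axes can pass as common, and the model cannot represent correlations between common and specific scores. Its reliability with just three groups is unknown, so I will resample cows and see whether the marker list holds.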